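Dear student,

A poor nanopore sequencing library is easily read as a call for more DNA. Yet one extraction system's elution buffer reportedly inhibits library preparation, possibly through its azide preservative, so pipetting in more extract can make matters worse.

Unexpectedly long sugar remnants after enzymatic trimming are just as easily read as biology. In fact, nucleic acids purified alongside the sugar chains can hold the enzyme back, even overnight. Both samples deliver their own inhibitor. That brings me to your plan.

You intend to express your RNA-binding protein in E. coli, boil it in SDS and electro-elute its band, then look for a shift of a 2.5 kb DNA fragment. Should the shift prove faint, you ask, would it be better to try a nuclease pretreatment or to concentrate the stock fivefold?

Concentrating a preparation also concentrates whatever is attached to it, so any interference keeps pace. Your equivalent of the buffer and the stray nucleic acids is bacterial RNA. It can survive your entire procedure and mask DNA binding, probably by occupying the protein's binding surface. You might dismiss a good binder as feeble. Nor can you count on using less, as the sequencers do, because the ratio of RNA to protein stays the same.

Take the nuclease route, using RNases A and T1 for 30 minutes at 37°C. Avoid DNase, which would destroy your probe. Titrate 0.1–0.8 µg of treated and mock-treated protein side by side, with RNase-plus-DNA and probe-free controls. Make sure that the treated protein stays soluble and has lost its RNA. Failing that, try anion exchange or on-column 4–8 M urea washes with refolding.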